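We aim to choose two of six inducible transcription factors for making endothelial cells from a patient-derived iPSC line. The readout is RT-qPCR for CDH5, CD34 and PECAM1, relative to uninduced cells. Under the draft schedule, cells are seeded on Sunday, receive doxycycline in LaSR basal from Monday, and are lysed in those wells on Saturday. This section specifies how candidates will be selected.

The schedule has no passage and only one induction medium, so capable factors could look weak. Replating can raise SOX17 conversion roughly tenfold, and plain DMEM/F12 can triple ETV2 conversion. We will therefore test every candidate in LaSR basal, mTeSR and plain DMEM/F12, each with and without day 2 replating (Accutase, about 18,000 cells/cm², laminin-511 fragment, 5 µM Y-27632, continued doxycycline). Selection will use each candidate's best condition, confirmed by staining. Evidence for replating is largely from one line, so the undisturbed wells will show whether it helps ours.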